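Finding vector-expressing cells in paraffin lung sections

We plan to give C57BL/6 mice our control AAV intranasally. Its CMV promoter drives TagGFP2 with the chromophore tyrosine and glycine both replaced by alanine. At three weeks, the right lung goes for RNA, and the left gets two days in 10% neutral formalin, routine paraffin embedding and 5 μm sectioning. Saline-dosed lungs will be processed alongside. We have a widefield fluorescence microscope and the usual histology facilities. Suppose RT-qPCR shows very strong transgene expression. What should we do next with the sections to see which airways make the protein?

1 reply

Very strong RNA expression would make it tempting to dewax a section and look in the green channel, so consider what could glow there. Formalin and paraffin processing often weaken fluorescent proteins, and ordinarily that might argue for frozen sections. Your construct has a more basic limitation, though. The tyrosine supplies much of the chromophore's conjugated system, and the glycine is needed for its formation. With both changed to alanine, the protein won't fluoresce green however abundant it is or however gently you handle the tissue.

You could still see a difference from the saline lungs. Elastin, red cells and macrophages autofluoresce, and only the vector group received capsids and foreign DNA that might recruit more inflammatory cells. Extra green in those animals would therefore tell you nothing reliable about expression.

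In situ hybridization would work in paraffin, but it locates nucleic acid, and you asked about protein. Likewise, vector DNA can inflate RT-qPCR, but refining a measurement from the right lung won't map airways in the left. The polypeptide itself should remain detectable, because two buried substitutions leave nearly all its linear epitopes intact. Two days in formalin is normally manageable with heat retrieval. The mutant might turn over faster, so weak staining is possible despite plentiful transcript.

Antibody choice does matter. TagGFP2 derives from a different Aequorea species than EGFP, and although the sequences are similar, a reagent sold as anti-GFP is not guaranteed to recognize it. A rabbit polyclonal would tolerate the substitutions well and avoid detecting endogenous mouse immunoglobulin.

I would go straight to chromogenic immunohistochemistry, with heat retrieval, a peroxidase block, DAB and a light hematoxylin counterstain, then score the airways in brightfield. Choose a polyclonal specified to recognize TagGFP2, and stain your saline sections in the same run. I am essentially certain that native fluorescence would be uninformative, and reasonably confident that staining will show you which airways contain the protein.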